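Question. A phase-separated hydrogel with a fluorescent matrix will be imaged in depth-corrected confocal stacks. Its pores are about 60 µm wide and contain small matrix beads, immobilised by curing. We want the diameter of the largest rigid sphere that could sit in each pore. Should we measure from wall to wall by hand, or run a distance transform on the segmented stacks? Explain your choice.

Model answer. Dimming in deep slices could distort segmentation, but these stacks are already corrected for it.

More interesting is that small objects lie inside the spaces being measured. Software that recognises boundaries by appearance treats such objects as walls, which causes error whenever the intended measurement ought to pass through them. If we wanted wall spacing, trapped matrix droplets would make the diameters too small, despite correct segmentation, and we would have to count them as pore space.

However, we want clearance, and a rigid sphere can no more overlap a fixed bead than a wall. Measuring across the beads by hand would promise room that isn't available. Use the distance transform on the mask as segmented, with calibrated voxel dimensions. Double the maximum distance in each pore, and report it as the largest inscribed diameter.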